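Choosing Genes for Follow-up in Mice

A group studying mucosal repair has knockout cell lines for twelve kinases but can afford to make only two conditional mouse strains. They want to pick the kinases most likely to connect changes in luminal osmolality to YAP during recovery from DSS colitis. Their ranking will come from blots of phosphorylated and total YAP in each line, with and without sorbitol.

Most people would first apply 0.4 M sorbitol for a strong signal and choose the knockouts that blunt it. That ranks genes against the wrong response. From 0.2 M upward, LATS increases YAP phosphorylation. The regenerating colon, however, gains only about 100 mOsm/kg, equivalent to 0.1 M sorbitol, and that dose decreases phosphorylation and turns target genes on.

Begin by testing parental cells at 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant. This check matters because evidence for the mild response is thin and laboratories do not all agree.

If the decrease appears, screen at 0.1 M for 20 minutes. For each line, divide the phospho-to-total YAP ratio in treated cells by that in its own medium control. Favor knockouts that move this value from below one back toward one and also prevent CTGF and CYR61 induction. OXSR1 loss should do both, while NLK depletion should leave the decrease intact. If the effect is small, add replicates and keep the dose fixed. The mice must then establish whether the chosen kinases matter for repair.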